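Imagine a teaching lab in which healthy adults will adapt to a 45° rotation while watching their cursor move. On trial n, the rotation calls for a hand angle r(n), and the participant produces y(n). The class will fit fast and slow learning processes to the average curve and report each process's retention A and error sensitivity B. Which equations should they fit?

A hasty claim about noise sources would go wrong in this task, because variance rises during adaptation and a constant-noise model leaves that out. To see whether the class is affected, follow how a movement arises.

The hand angle combines two states with execution noise v:

y(n) = x_f(n) + x_s(n) + v(n).

Each state i retains part of itself, learns from the error, and picks up planning noise w:

x_i(n+1) = A_i x_i(n) + B_i[r(n) − y(n)] + w_i(n).

Both noises have zero mean. Taking expectations, and writing μ for a state's mean, gives

μ_i(n+1) = A_i μ_i(n) + B_i[r(n) − μ_f(n) − μ_s(n)].

The noise variances have dropped out. Even if planning variance changes on every trial, the expected curve, μ_f + μ_s, stays the same for given A and B.

Letting planning noise vary matters when the variances themselves are wanted. The class reports only retention and error sensitivity, for which constant noise is adequate. Start both means at zero, run this recursion through the schedule, and fit the four parameters in the ordinary way.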